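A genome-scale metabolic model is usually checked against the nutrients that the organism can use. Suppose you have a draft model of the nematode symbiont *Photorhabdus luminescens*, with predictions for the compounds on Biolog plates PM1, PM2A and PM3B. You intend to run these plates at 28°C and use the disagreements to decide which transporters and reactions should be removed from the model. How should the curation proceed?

A colorless well is evidence against a pathway only if the cells could otherwise respire there. Biolog's standard fluid, IF-0a, reportedly inhibits *Photorhabdus* growth and respiration, and tested strains cannot use inorganic nitrogen. Standard plates could therefore lead you to delete real reactions.

Collect the data in ammonium-free M9 salts with 1× Dye Mix A. Add 0.05% w/v Casamino Acids for PM1 and PM2A, or 20 mM D-mannose for PM3B. Adjust cells to 85% transmittance, dilute 1:100, and dispense 100 µL per well. Follow triplicate plates for 48 hours, with glutamine or glutamate as the nitrogen positive control.

The evidence covers few strains, so first compare M9 with IF-0a on yours, using equal dye and cell density and both supplements in each. Paler IF-0a wells implicate the fluid.

Accept substrates whose curves consistently exceed the negative control, and include the supplements in the simulated medium. Review each remaining disagreement against the genome before editing the model, since the dye reports respiration, which can occur without growth.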